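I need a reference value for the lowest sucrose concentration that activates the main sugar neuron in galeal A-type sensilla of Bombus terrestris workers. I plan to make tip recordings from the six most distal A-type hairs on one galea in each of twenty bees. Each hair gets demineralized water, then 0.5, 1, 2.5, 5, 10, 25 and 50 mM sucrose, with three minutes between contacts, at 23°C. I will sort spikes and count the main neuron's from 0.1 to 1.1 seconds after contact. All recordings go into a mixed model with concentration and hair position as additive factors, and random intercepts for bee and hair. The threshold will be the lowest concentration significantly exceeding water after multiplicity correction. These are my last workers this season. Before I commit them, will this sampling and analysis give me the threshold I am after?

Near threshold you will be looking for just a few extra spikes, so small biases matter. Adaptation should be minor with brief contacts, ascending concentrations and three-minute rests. The bias I would worry about comes with your choice of hairs, and it is one that came to light only through experiment. The three nearest the tip are fairly quiet in water, whereas the next three fire more, with spikes that pass for the main sugar neuron's even after sorting. Dissolved sugars can silence this activity without stimulating the sugar neuron at all.

Water may therefore overstate the background present during a sucrose contact. Subtracting it would cancel some real sugar spikes and could make activation appear to begin at a higher concentration. Ignoring it would let water spikes pass as sugar detection. Your position factor cannot resolve this, since it shifts a hair's water and sucrose counts equally. How far the threshold would move is uncertain, but three of your six positions are exposed to the problem.

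The difference between positions rests on limited evidence, so verify it with water alone on your first few workers and fix the selection before looking at sucrose counts. Commit the twenty bees with the same concentrations and timing, but take your reference value from hairs 1–3 only, and state that it describes those hairs.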